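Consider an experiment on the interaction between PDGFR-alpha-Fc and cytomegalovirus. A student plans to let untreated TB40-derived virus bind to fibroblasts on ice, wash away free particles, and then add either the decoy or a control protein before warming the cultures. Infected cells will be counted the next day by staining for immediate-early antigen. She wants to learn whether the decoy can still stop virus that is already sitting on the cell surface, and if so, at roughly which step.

Cold binding can mislead when virus is treated beforehand and an unchanged particle count is used to rule out an effect on attachment. This decoy halves the particles fibroblasts retain at 37°C, while limited, unmatched observations suggest no change on ice. A claim that it acts purely after attachment would therefore need warm counts and a matched cold arm.

Here, however, the virus binds before it meets the decoy. Every culture starts with the same bound load, and the question concerns only the fate of that load. Ice does exactly what is wanted, holding particles at the surface until treatment begins. The standard addition experiment is the right test.

First, chill the fibroblasts and incubate all wells with the same dose of untreated virus for the same time. Wash with cold medium so that free virus cannot contribute. Next, add decoy, inactive protein or buffer while the cells are still cold, ensuring that treatment is present when entry starts. Shift the cultures together to 37°C. The following day, fix and stain them, and determine the fraction of cells infected.

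Calculate inhibition as one minus the ratio of the treated infected fraction to the control infected fraction. In fibroblasts, expect a reduction of about 40%.

To locate the block, include parallel treated and control wells that receive a 30-second pulse of 50% polyethylene glycol after the decoy has had time to act, followed by thorough washing. This reagent forces membranes to fuse, bypassing the normal route of entry. It fully restores the infection lost to the decoy in this setting, which points to a block in fusion or the uptake that precedes it.

The student should proceed with cold binding as planned. She should read reduced infection as action on bound virus, and rescue by the pulse as placing that action at fusion or uptake.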